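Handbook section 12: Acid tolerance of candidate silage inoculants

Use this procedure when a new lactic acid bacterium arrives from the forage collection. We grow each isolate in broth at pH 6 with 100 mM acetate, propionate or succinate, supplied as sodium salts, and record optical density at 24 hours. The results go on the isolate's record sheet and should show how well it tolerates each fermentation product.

1. **Prepare each acid, and acid-free broth, with 0, 10 and 50 mM phosphate.** Include 100 mM if you might use it. This step matters most, because a buffer that leaves growth untouched alone can magnify or reverse an acid's effect. A buffer-only control cannot reveal that. MES holds pH 6 better but needs the same series.

2. **Use three independent cultures and uninoculated blanks.** These account for biological variation and background absorbance.

3. **Adjust each complete medium to pH 6.** Measure again after sterilization and gas equilibration, and after growth, since each can move the pH.

4. **Calculate ionic strength as I = ½Σcz².** Here c is each ion's molarity and z is its charge. Count counterions and titrant, and obtain each dissociation ratio from base/acid = 10^(pH − pKa). At this pH, 100 mM acetate or propionate contributes about 0.10 M, succinate 0.25 M and phosphate 0.13 M. Matching sodium does not match ionic strength.

5. **Make separate sodium chloride controls at each acid's ionic strength.** Do not top up every tube, because salt may itself increase inhibition. To investigate an interaction, also test the acid with sodium chloride replacing phosphate at equal ionic strength.

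6. **Divide each blank-corrected density by the acid-free value at the same phosphate level.** A changing ratio suggests an interaction. Test it by fitting density against acid, buffer and acid × buffer. Model ionic strength separately, because those factors largely determine it.

7. **Adopt the lowest buffer level that keeps drift within 0.2–0.3 units.** Confirm that adjacent levels give similar acid effects. Try less sugar, earlier readings or automatic titration before adding buffer.

8. **Record disagreeing levels separately, with final pH.** Drift could also explain the difference.

The supporting evidence is narrow, and ionic, osmotic and phosphate-specific causes have not been separated. Even 50 mM may interfere, so repeat the series for each new isolate, broth or pH.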